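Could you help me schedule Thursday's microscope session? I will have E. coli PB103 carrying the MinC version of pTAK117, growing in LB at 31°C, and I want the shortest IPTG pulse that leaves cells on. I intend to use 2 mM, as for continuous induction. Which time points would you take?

Take 15, 30 and 60 minutes, but run each at 2, 5, 10 and 20 mM. Your continuous-induction dose misses brief pulses, so using it alone could more than double your apparent minimum. Set up 10 mM for 30 minutes first, and expect about a third to a half of those cells to switch. Wash everything twice, regrow without IPTG for three hours, and image at least 500 cells per sample, letting uninduced cells define the cutoff. Book enough time for all twelve combinations plus controls, and write the dose beside each minimum.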